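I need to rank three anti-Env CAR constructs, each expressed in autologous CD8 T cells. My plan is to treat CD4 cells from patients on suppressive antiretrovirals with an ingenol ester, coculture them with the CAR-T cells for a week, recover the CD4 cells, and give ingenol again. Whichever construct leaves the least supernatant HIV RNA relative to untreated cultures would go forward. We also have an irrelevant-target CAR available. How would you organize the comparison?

Scoring each construct against untreated cultures is the usual approach, but it awards the CAR any reduction that ingenol produces by itself. With indolactam, another PKC agonist, pretreatment alone lowers re-stimulated HIV RNA in around half of donors, and ingenol could do likewise. Switching to the irrelevant CAR as your reference fixes the attribution but won't tell you that the baseline has sunk. If the first dose removes responsive cells or dulls their response, a strong construct and a weak one might both read near the assay floor.

1. Divide each patient's cells into replicate cultures receiving vehicle, ingenol only, ingenol plus the irrelevant CAR, or ingenol plus each candidate. Match the effector-to-target ratios and maintain antiretrovirals throughout. Include the first two conditions even for returning patients, whose cells might respond differently next time.

2. After seven days, purify the CD4 cells and plate equal numbers. Stimulate every condition, vehicle included, with the original ingenol dose, and measure supernatant RNA three days later.

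3. Compare ingenol only with vehicle to identify patients whose baseline fell.

4. Before ranking anything, examine each patient's irrelevant-CAR wells. This check decides what a null means. If you expect a halving, half of their signal should still be quantifiable and distinguishable from replicate scatter. Where it isn't, a lack of difference is inconclusive, and I would first try more cells or wells.

5. Calculate each candidate's ratio to the irrelevant CAR. Show all patients, separated by whether ingenol alone lowered their RNA. Where the control signal is adequate, accept the ratio, even if it shows no benefit or the baseline fell. It measures what that construct adds to the reduction in inducible RNA on this schedule, which neither proves nor excludes killing.

Rank the three by mean log ratio across the same patients with adequate control signal, and advance the one with the largest consistent reduction.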